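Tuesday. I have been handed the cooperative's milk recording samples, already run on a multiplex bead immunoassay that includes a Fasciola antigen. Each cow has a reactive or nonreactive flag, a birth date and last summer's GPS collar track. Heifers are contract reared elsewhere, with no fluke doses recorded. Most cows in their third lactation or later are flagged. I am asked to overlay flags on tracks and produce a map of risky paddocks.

The collars cover one summer, but how much time do the antibodies cover? Without treatment, a few flukes from the rearing farm could keep many of these cows reactive for years. Measuring milk on beads does not change that. My overlay could condemn paddocks simply because previously infected cows like standing there.

I need full grazing and dosing histories, including dry periods, and the fluorescence values behind the flags. I will plot those against age and request faecal samples. Sera from second-season heifers will show whether infection starts during rearing, though I must keep serum and milk scales separate, and I cannot borrow ELISA cutoffs.

Moderate signals tapering with age and hardly any eggs would suggest old infections. High signals throughout, with strong coproantigen and several shedders, would suggest fresh ones.

Support for those patterns is thin, so the map should rest on conversions. I will identify cows negative before turnout, retest at housing, check faeces in winter, and mark grazing areas only where converters had no other exposure.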